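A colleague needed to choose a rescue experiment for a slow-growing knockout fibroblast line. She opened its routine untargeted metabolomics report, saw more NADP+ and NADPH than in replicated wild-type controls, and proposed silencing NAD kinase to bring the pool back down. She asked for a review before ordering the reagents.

Untargeted profiling can get the direction of an NADP change wrong despite matched replicates, probably because these unstable cofactors are lost unequally between groups. Her rescue might therefore drain an already depleted pool. Before ordering, she should look for contradictions among NADP precursors and pentose phosphate intermediates, then remeasure fresh cultures whatever she finds. That means brief extraction in cold acidic solvent, prompt neutralization and same-day targeted LC-MS, with each form calibrated and spike recovery comparable in both lines. The summed moles per unit protein should decide which way to push.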